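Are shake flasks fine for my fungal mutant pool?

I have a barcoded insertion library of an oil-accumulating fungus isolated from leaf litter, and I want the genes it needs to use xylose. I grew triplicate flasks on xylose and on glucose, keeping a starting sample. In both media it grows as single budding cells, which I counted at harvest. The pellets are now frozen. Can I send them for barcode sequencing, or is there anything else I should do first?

Best answer: Yes, sequence them. Liquid screens become unreliable when a fungus grows as mycelium, possibly because hyphae never separate and remix, letting chance differences between germlings dominate. That is when you would grow on agar and collect new conidia. Your fungus buds as single cells in both media, so the pool keeps mixing and the pellets sample it fairly.

Score each barcode as log2(final relative abundance / starting relative abundance), average by gene, and check replicate agreement as usual. Then look for genes depleted on xylose relative to both the start and glucose.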